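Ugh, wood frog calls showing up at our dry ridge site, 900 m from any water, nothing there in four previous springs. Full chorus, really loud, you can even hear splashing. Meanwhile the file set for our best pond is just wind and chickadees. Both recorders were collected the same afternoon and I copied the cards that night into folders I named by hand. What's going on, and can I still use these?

You almost certainly swapped the folder names, since each site sounds just like the other should. The recordings are usable once you've confirmed that.

1. Compare the recorder serial number or ID in the file metadata, filenames or card logs with your deployment sheet. If the IDs match the folders, the units were probably swapped at deployment, so check field photos or any GPS fixes.

2. Without IDs, listen for spoken setup notes, or match the handling noise at collection to the order you visited the sites.

3. Keep an untouched backup, then rename the folders and log the correction.

If nothing settles it, compare background sounds with previous springs and flag the reassignment as inferred. Next time, give each recorder a site prefix for its filenames.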